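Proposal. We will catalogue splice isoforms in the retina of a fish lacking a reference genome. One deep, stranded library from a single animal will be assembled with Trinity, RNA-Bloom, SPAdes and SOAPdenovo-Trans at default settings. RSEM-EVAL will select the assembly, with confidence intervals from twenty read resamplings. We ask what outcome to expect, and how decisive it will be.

Review. Most readers would fear that differences between individuals will masquerade as isoforms, but only one animal is being sequenced.

My concern is that all the uncertainty is estimated inside one method. Such intervals omit whatever the method itself contributes, and come out too narrow. Simulations of ring-shaped peptides offer a warning: repeated runs can agree on a wrong shape because all are stuck behind the same energy barrier.

Here the twenty resamplings share a scoring rule. From its known habits, I expect an apparently decisive win for Trinity or RNA-Bloom. The authors could then mistake redundant or wrongly joined contigs for rich splicing.

RSEM-EVAL is not neutral. It follows completeness, and its size penalty does not reliably exclude duplicated or misassembled output. TransRate values correctness and low duplication while tolerating fragments, and might put SPAdes first and the proposed winner last. This reversal isn't seen in every lab, so the authors should look for it in their own data.

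Please run both scores on identical reads with a 200-base contig minimum. Measure full-length recovery as known proteins nearly covered by one contig, and redundancy as duplicated BUSCO genes and uncovered bases. Real isoforms also raise duplication, so compare candidates with each other. For this purpose, accept some extra redundancy, inspect contigs matching unrelated proteins, and report both scores with the trade-off chosen.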